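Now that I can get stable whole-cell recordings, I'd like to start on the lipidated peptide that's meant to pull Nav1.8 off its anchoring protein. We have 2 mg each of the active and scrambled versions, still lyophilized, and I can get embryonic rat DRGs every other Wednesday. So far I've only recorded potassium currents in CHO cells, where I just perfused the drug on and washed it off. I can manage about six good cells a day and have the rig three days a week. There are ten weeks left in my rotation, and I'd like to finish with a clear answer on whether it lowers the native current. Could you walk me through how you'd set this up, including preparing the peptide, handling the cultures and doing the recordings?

I'd pretreat for 24 hours and compare groups, since channel removal probably takes hours. Then sensitize each coverslip with 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Ankyrin seems to retain the extra channels that cAMP brings to the surface, so an active peptide can look inert at rest.

Dissolve both peptides in DMSO at 10 mM if soluble, and freeze low-bind aliquots. Start at 10 µM in serum-free medium, checking toxicity. Grow neurons on poly-D-lysine/laminin with 50 ng/mL NGF, staggering treatments over days 2 to 7.

Use CsF internal, 35 mM external sodium, 500 nM TTX, potassium and calcium blockers, and 80% series resistance compensation. Hold small neurons at −70 mV to limit Nav1.9, and measure peak pA/pF five minutes after break-in. Keep time after stimulation short and equal.

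Spend the first prep confirming Nav1.8 current with A-803467, since embryonic expression varies, and checking that cAMP raises sodium current (clearest without TTX). Then collect about 20 stimulated cells per peptide, plus a few unstimulated, across three or four preps, blinded and interleaved, treating preps as replicates.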